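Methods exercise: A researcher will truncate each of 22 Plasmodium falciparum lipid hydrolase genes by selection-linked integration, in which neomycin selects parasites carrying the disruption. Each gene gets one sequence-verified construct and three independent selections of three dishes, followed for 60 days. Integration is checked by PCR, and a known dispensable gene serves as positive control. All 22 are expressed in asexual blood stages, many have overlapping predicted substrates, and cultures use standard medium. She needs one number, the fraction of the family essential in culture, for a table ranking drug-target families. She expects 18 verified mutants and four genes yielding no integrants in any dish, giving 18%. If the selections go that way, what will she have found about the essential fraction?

Eighteen verified mutants would show that those genes tolerate truncation in standard medium, and so are individually dispensable, provided the truncations remove catalytic function. Overlapping substrates might explain their survival, but that doesn't spoil a count of individually essential genes in culture.

The four failures are a different kind of evidence, since I am inferring lethality from nothing growing. Nine dishes over 60 days make bad luck or moderately slow growth unlikely. Sequencing excludes cloning errors, and the positive control shows that transfection and selection work, at least at its own locus.

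Does selection work equally well at every locus, though? The integrated resistance gene has no promoter of its own and relies on the target's. A weakly or briefly expressed gene may supply too little resistance, so a healthy disruptant dies under the drug. Knowing that all 22 are expressed doesn't tell me that each is expressed enough. Early truncation also restricts homology length, and recombination varies between loci. Every repeat uses the same construct and promoter, so either failure would recur in all nine dishes and look exactly like essentiality.

This matters for the table, because just two technical failures would turn 18% into 9%. A matched integration that preserves the gene would test whether each locus can support selection, but showing essentiality directly means removing function from an established line.

She will have found four candidates and an essential fraction anywhere from zero to about 18%. I would enter that range, and give a single number only after conditional knockout of those four, using a marker with its own promoter.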